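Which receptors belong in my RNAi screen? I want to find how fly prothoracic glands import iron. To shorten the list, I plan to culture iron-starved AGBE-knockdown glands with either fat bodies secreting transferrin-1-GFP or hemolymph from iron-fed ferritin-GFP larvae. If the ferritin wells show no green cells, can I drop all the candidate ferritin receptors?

Keep them. That hemolymph relieves signs of iron starvation in cultured AGBE-knockdown glands even though no GFP is detectable, so your shortcut could exclude the route you want.

Image the glands' red heme-precursor fluorescence against a medium-only control, and use its fading as your screen's readout. Rescue survives donor transferrin-1 knockdown and isn't reproduced by free iron, making ferritin the best guess, though another hemolymph component remains possible. Test ferritin-depleted against mock-depleted hemolymph first. If depletion abolishes the fading, move the ferritin receptor candidates to the top.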